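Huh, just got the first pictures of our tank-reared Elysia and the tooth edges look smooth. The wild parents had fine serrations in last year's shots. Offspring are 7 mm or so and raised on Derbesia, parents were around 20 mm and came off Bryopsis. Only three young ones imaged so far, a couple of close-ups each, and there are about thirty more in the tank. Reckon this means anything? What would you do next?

It might, but a couple of close-ups can miss serrations, because one Elysia radula can carry both smooth and serrated teeth. If the difference holds, my first bet is age, since serrations may only develop as the teeth get bigger. Next comes residue, thick coating or viewing angle hiding them. Diet is a real possibility, as it can alter tooth form in Elysia, but here it changed along with size.

1. Recheck those three first. Score every fully formed tooth in both limbs by SEM, noting its position, since an old tooth can be serrated when the active one is smooth. Image a parent preparation in the same session, at matching settings and two or three tilts. If the edges look filmed over, leave them unscored, clean the next radula longer and rinse well.
2. Look along the parents' radulae, if you kept them. Older, smaller teeth are retained in the descending limb and ascus. If those matching your juveniles' teeth in length are consistently smooth and the larger ones serrated, size is the likely answer, though wear may also erase serrations.
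3. If the difference remains, split the remaining thirty at random between Bryopsis and Derbesia, ideally in individual pots under the same conditions, and check that they feed.
4. Sample about five per diet after four to six weeks, and grow the rest towards 20 mm. Count serrated teeth out of those scorable in each limb, blind to diet, recording tooth and body length. Compare diets on the newly formed teeth, since older ones may predate the switch.

More serration with size in both groups would point to growth, and serrations only on Bryopsis to diet. If both states are scattered along the radulae, report that and leave the cause open. If all stay smooth at adult size, compare wild animals of matching sizes to look for a rearing effect.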